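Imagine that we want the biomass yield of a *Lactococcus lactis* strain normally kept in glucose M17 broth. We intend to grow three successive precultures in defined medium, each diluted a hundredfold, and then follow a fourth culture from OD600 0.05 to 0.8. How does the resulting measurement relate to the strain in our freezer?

Optical density counts cells regardless of genotype. Each culture adds log2(final OD/starting OD) generations, so our precultures contribute about twenty and the assay four. Any favoured variant therefore gets most of its generations before measurement begins.

Defined medium can enrich streptococcal mutants of the fatty acid repressor FabT, though whether our lactococcus behaves likewise needs testing. We therefore sequence *fabT* from whole assay populations, the stock and matched M17 passages. If mutants appear only in defined medium, we first try removing those twenty generations: preculture in M17, wash twice, inoculate directly and resequence the endpoint.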